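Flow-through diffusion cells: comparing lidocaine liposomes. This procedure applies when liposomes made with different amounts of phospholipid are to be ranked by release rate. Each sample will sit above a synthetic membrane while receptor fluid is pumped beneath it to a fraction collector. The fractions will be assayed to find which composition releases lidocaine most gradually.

Although the receptor is continually renewed, drug from each composition must still cross a membrane. In Franz cells, nylon and PTFE rank quercetin vesicles differently despite passing dissolved quercetin at similar rates. That is not established for lidocaine in flow-through cells, so check as follows.

1. Fully wet two membrane materials of equal pore size, so that material is the only difference.
2. Run replicates of every formulation and a lidocaine solution on both. Above all, include the highest-lipid sample, because agreement for solution or lean liposomes cannot clear it.
3. Compare rates and lags. A wide gap between solution and liposomes is insufficient, since a membrane can enlarge it.
4. Measure drug held in each membrane by cutting it up, sonicating for 15 minutes in 1 mL of ethanol and assaying. Avoid nylon filters, which can remove drug.
5. Where the materials differ beyond scatter, take the one with low retention and shorter lags, provided no lipid enters the fractions. Where they agree and retain little, keep the usual one. If neither qualifies, test another material.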